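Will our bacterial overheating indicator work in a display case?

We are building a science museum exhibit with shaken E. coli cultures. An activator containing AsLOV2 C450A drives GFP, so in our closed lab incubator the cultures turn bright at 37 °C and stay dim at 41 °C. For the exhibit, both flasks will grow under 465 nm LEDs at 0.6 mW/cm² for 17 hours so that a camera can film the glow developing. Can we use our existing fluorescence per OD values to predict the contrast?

The usual approach is to reuse the dark calibration on the grounds that C450A cannot form the flavin photoadduct, but that overlooks what hours of illumination can do. The mutation is protection against brief handling light. Under continuous blue light the domain can still reach a lit-like state, probably by flavin photoreduction, even with good aeration. Expect both of your flasks to be dim.

Your irradiance equals 6 W/m². Multiplying by 61,200 seconds gives about 370 kJ/m², enough to switch this kind of hybrid. A drop of roughly tenfold or more in the cooler flask is a sensible first guess, based on the size of the heat response.

The most useful change is to grow the cultures in darkness and illuminate them only for the final reveal. GFP that has already accumulated will still glow. Rehearse it this way:

1. Grow the indicator dark at 37 °C, dark at 41 °C, and under the display LEDs at 37 °C for all 17 hours.
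2. In each condition, include a strain with the uninterrupted activator and another with no activator.
3. Put a thermometer in the illuminated culture. A case that runs a few degrees warm could switch the indicator by heat alone.
4. Work out fluorescence per OD, then divide the dark 37 °C value by each treated value.
5. Look for the illuminated indicator approaching the no-activator background while the uninterrupted activator remains bright. At matched temperature, that points to light acting on the insert.

If you need a film, try turning the LEDs on only for each frame, and compare that exact schedule with a covered flask. Little is known about repeated short pulses, and no safe dose has been established.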